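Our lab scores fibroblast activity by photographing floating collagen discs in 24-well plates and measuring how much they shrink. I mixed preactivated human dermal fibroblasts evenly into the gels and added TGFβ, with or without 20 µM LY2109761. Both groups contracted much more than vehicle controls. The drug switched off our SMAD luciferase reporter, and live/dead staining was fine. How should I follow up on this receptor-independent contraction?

First find out whether the inhibitor is making the discs shrink. Contraction depends on cells pulling on collagen, and 20 µM LY2109761 can trigger collagen remodeling through MEK–ERK with no added TGFβ. A tenth of that dose can suppress it. Both doses pass reporter and viability checks.

1. Cast discs for vehicle and five threefold dilutions starting at 20 µM, holding DMSO constant at no more than 0.2%.

2. After 90 minutes with drug, give half the discs at each dose TGFβ. Leave the rest without it.

3. Measure area lost, and calculate inhibition as (TGFβ − TGFβ with drug)/(TGFβ − vehicle). Examine the points before fitting anything.

4. Check SMAD, survival and the ratio of phosphorylated to total ERK. Adopt the lowest dose that blocks SMAD and contraction without activating ERK or causing death.

Contraction that falls and then returns as the dose rises undermines receptor independence, and extra shrinkage in drug-only discs implicates the compound. These concentrations come from limited work on clustered cells, so let your own series locate the useful range for floating gels.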